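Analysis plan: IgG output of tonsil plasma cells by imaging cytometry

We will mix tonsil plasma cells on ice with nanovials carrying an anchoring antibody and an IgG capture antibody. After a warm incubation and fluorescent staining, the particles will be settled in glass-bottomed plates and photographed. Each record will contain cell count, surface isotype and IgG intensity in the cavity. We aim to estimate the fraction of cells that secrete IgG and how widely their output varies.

Counting every fluorescent cavity as a secretor would overestimate that fraction. During loading, crowded cells share liquid with all the particles, and even chilled plasma cells release some IgG. It sticks in their neighbors' cavities, survives washing, and cannot be traced to its source in an image. We will therefore intercept it with soluble anti-IgG before it is captured.

1. We will remove dead cells and debris on a density gradient, then wash and chill the cells.
2. **Before any contact with nanovials, 250,000 cells in 50 µL will receive anti-IgG to about 25 µg/mL**, or 1.4 µg in 5 µL. It must be unconjugated, because biotinylated antibody could bind the particles' streptavidin.
3. The unwashed cells will be pipetted through a pellet of 350,000 nanovials for 30 seconds on ice. We will add 1 mL of cold, biotin-free medium and leave them undisturbed on ice for an hour.
4. Two 1 mL rinses of cold buffer on a 20 µm strainer will remove loose cells and blocker, which would otherwise compete for the real signal.
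5. We will invert the strainer, flush with 2 mL into a buffer-precoated tube, and spin at 300 × g for five minutes at 4 °C.
6. Particles will rotate in warm, blocker-free medium at 10 rpm and 37 °C for **only 30 minutes**, since saturation would hide differences in output.
7. We will stain on ice for IgG and surface IgM and IgA.

Analysis will use single-cell cavities, with IgM- and IgA-positive cells as negatives. These and empty particles will be compared with nanovials never exposed to cells. The threshold will be the negatives' 90th percentile, which passes 10% of them by definition.

Evidence for the dose is limited, so we will first pilot loading with and without blocker, looking for dimmer negatives and an intact bright population.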